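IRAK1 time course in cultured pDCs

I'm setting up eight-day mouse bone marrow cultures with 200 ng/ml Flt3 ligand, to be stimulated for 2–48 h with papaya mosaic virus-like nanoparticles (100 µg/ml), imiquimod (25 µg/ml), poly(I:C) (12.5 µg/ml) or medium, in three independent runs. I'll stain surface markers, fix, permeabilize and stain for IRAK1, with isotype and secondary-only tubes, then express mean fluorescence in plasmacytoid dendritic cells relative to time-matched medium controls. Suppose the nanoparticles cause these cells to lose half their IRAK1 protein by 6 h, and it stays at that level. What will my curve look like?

Your nanoparticle curve should fall from about 1 to roughly 0.5 by 6 h and stay flat through 48 h, with the 2 h value depending on how quickly the loss begins. Without background subtraction, the plateau will sit somewhat higher.

With consistent staining and antibody in excess, fluorescence above background is approximately proportional to IRAK1 per cell. Could activation break that relationship? It would have to mask the epitope or change nonspecific staining enough to rival a twofold loss of protein. Nothing here particularly suggests masking, fixation and permeabilization are shared by all groups, and your isotype and secondary-only tubes will show a substantial shift in background if run for each condition. Time-matched medium controls account for drift as the cultures age.

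Ordinary background just makes the drop shallower. For example, if it supplies 20% of control fluorescence, halving IRAK1 gives a raw ratio of 0.6. Subtract the matching isotype signal from both treated and control values before dividing, and you should see a sustained plateau near one half.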